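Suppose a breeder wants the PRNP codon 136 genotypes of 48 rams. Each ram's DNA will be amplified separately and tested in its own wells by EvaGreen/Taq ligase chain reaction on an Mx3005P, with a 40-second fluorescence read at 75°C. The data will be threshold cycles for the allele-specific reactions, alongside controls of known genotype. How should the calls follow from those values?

Product grows exponentially, so Ct falls linearly with the logarithm of the starting allele fraction. Wild-type DNA eventually signals too, which sets a floor on the fraction that can be seen. Reading for 40 seconds instead of 30 lifts that floor about threefold, which matters for rare alleles in pools.

Here, each well represents one ram, so the V136 fraction is zero, one half or one. Both nonzero values lie far above the floor at either timing. Keep the 40-second read, and call each ram by matching its Cts to the genotype controls.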